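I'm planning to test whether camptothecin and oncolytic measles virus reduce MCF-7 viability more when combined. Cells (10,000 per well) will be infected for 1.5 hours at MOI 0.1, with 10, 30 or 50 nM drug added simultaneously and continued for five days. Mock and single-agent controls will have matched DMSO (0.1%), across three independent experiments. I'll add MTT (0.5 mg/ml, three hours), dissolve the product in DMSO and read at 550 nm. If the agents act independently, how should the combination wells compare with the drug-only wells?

We can first write down what independence means: each agent leaves the same fraction of signal whether or not the other is present. If virus alone leaves 60% of mock and drug alone leaves 50%, we expect 30% together. Now let's imagine that we wrongly reported synergy with tidy controls, and trace how it happened.

One route is that MTT measures reducing activity, which reflects both cell number and metabolism. Camptothecin can arrest and enlarge MCF-7 cells, and measles fuses them into syncytia that remain active for a while, so signal won't translate directly into deaths. However, each agent's metabolic effect is already in its single-agent control, and independent effects still multiply. A false interaction would need a substantial change in signal per cell peculiar to the combination, which we have no particular reason to expect. This limits a claim about killing, but leaves our prediction intact.

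The other route is a ceiling in the mock wells. Assuming a 96-well plate and a doubling time of roughly 30 to 40 hours, 10,000 cells could reach confluence late in the five days. That would understate both single-agent effects and make the combination look unexpectedly strong. It matters most if singly treated wells also approach the ceiling, and five days of camptothecin or spreading infection will probably hold them below it. We should expect some distortion of the exact ratio at most, and a cell-number standard curve with a lower-density plate would show how much.

If the agents act independently, the combination wells should read lower than their drug-only partners by roughly the same proportion at 10, 30 and 50 nM, namely the virus-only to mock ratio after blank subtraction. The absolute gap will shrink as the drug signal approaches background. Beating the drug alone is therefore expected, and only a reading clearly below the product of the two single-agent fractions would suggest synergy.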